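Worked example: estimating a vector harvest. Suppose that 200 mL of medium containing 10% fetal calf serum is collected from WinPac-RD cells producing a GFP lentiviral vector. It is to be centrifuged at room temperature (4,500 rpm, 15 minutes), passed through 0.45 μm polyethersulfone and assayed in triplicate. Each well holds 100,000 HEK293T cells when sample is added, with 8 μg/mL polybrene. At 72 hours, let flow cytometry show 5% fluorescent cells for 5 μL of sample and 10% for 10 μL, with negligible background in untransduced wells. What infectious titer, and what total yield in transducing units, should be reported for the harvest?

The titer is the number of cells present at transduction, multiplied by the fraction that become fluorescent and divided by the sample volume. Your 5 μL wells give 5,000 transduced cells per 0.005 mL, and your 10 μL wells give 10,000 per 0.010 mL. Both come to a million per mL, and the proportional response argues against saturation or inhibition by the medium.

Some cells will receive more than one vector, but at 5–10% positive the Poisson correction adds only about 3–5%, which is within ordinary assay variation.

You might also wonder whether clarification removes or damages vector. At a few thousand g for 15 minutes, a particle of about 100 nm sediments only a few millimetres at most, as a rough estimate, so nearly all stays in suspension. The filter pores are several times wider than the particles, polyethersulfone binds little protein, and serum further limits adsorption. The RD114-derived envelope should tolerate this brief handling. In any case, you assay after both steps, so any loss is already included in the titer of the material you will use.

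Report an infectious titer of 1 × 10⁶ TU/mL, measured by GFP expression on HEK293T cells at 72 hours with 8 μg/mL polybrene, and a total yield of 2 × 10⁸ TU for the clarified harvest. That assumes you recover essentially all 200 mL, so use the measured filtrate volume if it is appreciably smaller.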